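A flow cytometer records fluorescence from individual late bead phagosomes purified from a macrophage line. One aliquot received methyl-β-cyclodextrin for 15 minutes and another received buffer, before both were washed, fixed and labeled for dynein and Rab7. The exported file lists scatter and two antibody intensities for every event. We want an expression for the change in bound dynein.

Each event's background-corrected fluorescence scales with the protein on one phagosome. If treatment leaves fractions d of dynein and r of Rab7, the channel ratio changes by d/r. Cholesterol extraction can leave d near 1 and r near 0.5, giving 2 without any added motor. Flotillin falls similarly. Therefore, gate on single beads and calculate d as treated over control dynein fluorescence. Total fluorescence misses dynein spreading out of clusters, so transport may fail even when d equals 1. Retention differs across published reports, so determine both fractions yourself.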